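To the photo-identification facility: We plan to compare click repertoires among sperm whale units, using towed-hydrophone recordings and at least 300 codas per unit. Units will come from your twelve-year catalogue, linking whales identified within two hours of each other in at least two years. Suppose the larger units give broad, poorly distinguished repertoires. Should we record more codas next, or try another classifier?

Before either, look at how one membership list comes to represent twelve years. When connections can be added but never withdrawn, groups that meet occasionally, or join late, look as though they always belonged together.

Here, a large unit could contain two converging units, or two matrilines that often travel apart. If their repertoires differ, pooling would broaden the result, and you might wrongly conclude that units lack distinctive calls. More recordings would carry the same labels.

The two-hour, two-year rule only accumulates links, and searching for one bridging pair won't expose sets joined by many. Ask us for yearly networks first. We would calculate daily half-weight indices from shared surface clusters in each well-observed year, take modularity above roughly 0.3 as suggesting subdivision, and count the days that subsets spent together and apart. Where association merely fluctuates, keep one unit with labelled modules. Where separation gives way to lasting company, keep both original units, record when they merged, and recalculate their repertoires separately.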